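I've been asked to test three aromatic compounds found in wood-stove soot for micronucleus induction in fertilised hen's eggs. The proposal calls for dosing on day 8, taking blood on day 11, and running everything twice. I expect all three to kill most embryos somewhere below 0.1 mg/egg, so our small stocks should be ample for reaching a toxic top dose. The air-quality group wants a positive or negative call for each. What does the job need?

If I wrote "negative up to strong toxicity" and stopped, I could be clearing something that behaves like benzo[a]pyrene. That genotoxin is strongly toxic at about 0.03 mg/egg on day 8 and gives no micronucleus increase. On day 9, eggs can bear around tenfold more, and the increase is clear. My best guess is that early toxicity restricts the dose too much, though I can't exclude embryo age or the shorter wait before sampling.

I'll still begin on day 8, which catches many genotoxins at 1 mg/egg or less. The essential change is to reserve eggs for any compound that takes viability under 40% below about 1 mg/egg without raising micronuclei. That boundary is only a guide, but mine should fall far beneath it.

For each such compound, I'll redo the range-finder on day 9, working upward from its day-8 limit to the highest dose that at least 40% of eggs survive. Then I'll dose once on day 9 and bleed on day 11. Three daily doses from day 8 could deliver more material with no better detection.

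I also need to see this work here, since it has barely been tried, and success with benzo[a]pyrene and potassium dichromate in White Leghorns needn't carry over. I'll split one batch into solvent controls and three benzo[a]pyrene groups: the day-8 limit on day 8, the same amount on day 9, and ten times that amount on day 9. All day-11 slides will be coded.

If only the tenfold group responds, waiting is insufficient without raising the dose. If both day-9 groups respond and day 8 doesn't, timing itself counts. If day 9 brings only deaths or flat counts, I must calibrate before believing its negatives.

I'll budget for the extra eggs now and release no negative on these compounds without the retest.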